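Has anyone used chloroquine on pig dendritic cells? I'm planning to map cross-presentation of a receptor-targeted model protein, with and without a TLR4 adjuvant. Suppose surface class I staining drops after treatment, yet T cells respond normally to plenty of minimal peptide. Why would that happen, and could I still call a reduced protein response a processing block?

That pattern occurs in human monocyte-derived dendritic cells, on limited HLA-A2 evidence, so it's a risk in pigs. Excess peptide might saturate T cells, or the loss might be too slight to matter. Neither explanation is established.

Check your restricting allele and viability against vehicle under assay conditions. Test both adjuvant states, adding a proteasome inhibitor, since LPS can make DC-SIGN-targeted presentation proteasome-dependent in those human cells. If the allele drops, start with subsaturating peptide matched to the protein response. If that holds, favor processing and confirm separately. Otherwise, claim only drug sensitivity.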